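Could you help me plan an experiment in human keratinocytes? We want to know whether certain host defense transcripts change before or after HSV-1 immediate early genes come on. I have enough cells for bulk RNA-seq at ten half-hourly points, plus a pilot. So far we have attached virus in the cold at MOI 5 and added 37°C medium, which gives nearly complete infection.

Use the pilot to test 39°C. With your current protocol, an apparently early host response could come from cells that are well ahead of their neighbors. Viral expression starts unevenly even when nuclear entry is simultaneous, so stricter entry control is unlikely to resolve the order.

Attach virus for one hour at 4°C, wash with cold PBS, and warm replicate cultures quickly to either 37°C or 39°C, holding each steady. The warmer shift should do most to compress onset. Use an MOI of roughly 20 in both, since dose still helps timing after infection is nearly complete.

This advice rests largely on Vero cells and a heat-responsive promoter, so keratinocytes need their own check. Film a reporter every ten minutes in a few hundred nuclei per well, extrapolate each early trace to baseline with a quadratic, and compare the interquartile ranges of onset. Confirm with a native viral gene.

If onset tightens, sequence at 39°C with heated mocks at all ten times. If heat itself disrupts your defense genes, keep 37°C and accept coarser ordering.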